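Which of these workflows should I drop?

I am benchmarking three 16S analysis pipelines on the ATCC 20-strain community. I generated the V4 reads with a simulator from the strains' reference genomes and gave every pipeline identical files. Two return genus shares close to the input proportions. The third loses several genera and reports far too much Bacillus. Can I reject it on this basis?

Dismissing the excess as an ATCC quirk would let a faulty pipeline off the hook. That concern applies when DNA is extracted from the physical whole-cell product, which can inflate Bacillus across kits and calls for a second supplier's mock. Your reads were simulated, so no cells were involved and the true composition is known.

Score the pipelines as usual, using observed-to-input ratios and Bray-Curtis dissimilarity by genus. Reject the third as currently configured, and choose between the other two on accuracy and convenience.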